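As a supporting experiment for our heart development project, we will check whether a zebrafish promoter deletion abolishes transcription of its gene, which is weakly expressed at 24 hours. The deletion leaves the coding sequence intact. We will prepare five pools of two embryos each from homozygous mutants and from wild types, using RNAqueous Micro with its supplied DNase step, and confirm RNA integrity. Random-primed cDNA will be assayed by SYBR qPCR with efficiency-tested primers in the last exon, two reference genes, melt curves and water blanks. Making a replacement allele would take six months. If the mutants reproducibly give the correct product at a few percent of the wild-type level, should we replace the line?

Let's start with what could give us the correct product in a mutant. Primer dimers and contaminated reagents are covered by the melt curves and water blanks. Degraded RNA, unequal input and poor efficiency are covered too, and would mostly change the size of a signal without creating one. But our primers sit within the last exon, which the deletion leaves intact, so genomic DNA gives exactly the same amplicon as cDNA. None of our controls separates the two.

Does the DNase step dispose of that? A 24-hour embryo has a few tens of thousands of cells, so roughly 50,000 copies of the locus. If we guess that a weakly expressed gene makes ten transcripts in each of a thousand cells, we have 10,000 transcripts, and a few percent of that is a few hundred templates. Less than one percent of the DNA surviving extraction and digestion would supply those. The expression figure is only a guess, but DNase treatment is often incomplete, and we have no comfortable margin. Five pools processed identically could all carry similar amounts, so reproducibility would not protect us.

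The signal could also be real RNA, from persisting maternal message, an alternative start site or readthrough from a neighboring gene, which random priming would readily capture. These have different implications, and only some would yield protein or be cured by a new allele. However, they are worth pursuing only once we know that the template is RNA.

So we should run a matched no-reverse-transcriptase reaction for every pool, at the same RNA input, which costs us a few wells against six months. If those reactions amplify about as early as the mutant cDNA, the residual signal is explained by DNA and gives us no reason to abandon the line. If they are blank or many cycles later, we should identify the transcript's 5′ end before designing anything. We should not replace the line on the assay as planned, because there is a real risk that a complete transcriptional null would give this very result.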